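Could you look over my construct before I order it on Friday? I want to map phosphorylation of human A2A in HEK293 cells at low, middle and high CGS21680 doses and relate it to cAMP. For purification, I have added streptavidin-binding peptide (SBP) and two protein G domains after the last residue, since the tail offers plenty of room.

Your cassette sits on the cytoplasmic side, where Gs must bind. Despite the long tail, expect to need roughly 20 times more agonist for a half-maximal cAMP response, even with normal antagonist affinity. That would distort your dose series.

Order it as protein G domains, TEV site, SBP, then receptor with its native stop codon. The short N-terminus tolerates this despite lacking a signal peptide. Before mapping sites, run full CGS21680 curves against untagged cells with similar receptor expression, and require an EC50 ratio near one and a comparable maximum.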